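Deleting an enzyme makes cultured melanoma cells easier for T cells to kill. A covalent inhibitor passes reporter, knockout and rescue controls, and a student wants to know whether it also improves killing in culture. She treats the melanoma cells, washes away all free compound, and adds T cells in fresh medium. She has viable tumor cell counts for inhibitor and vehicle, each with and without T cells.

Comparing raw survivor counts would credit T cells with any direct growth inhibition. Survivors equal the count without T cells multiplied by the fraction spared. Therefore, killing = 1 − (count with T cells / count without), calculated separately for inhibitor and vehicle.

An inhibitor that also reaches leukocytes can match a knockout's growth effect while suppressing immunity. Evidence on that is mixed, so check it if mice are ever dosed. Here, the compound was removed before the T cells arrived. Compare the killing fractions across independent replicates as usual.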